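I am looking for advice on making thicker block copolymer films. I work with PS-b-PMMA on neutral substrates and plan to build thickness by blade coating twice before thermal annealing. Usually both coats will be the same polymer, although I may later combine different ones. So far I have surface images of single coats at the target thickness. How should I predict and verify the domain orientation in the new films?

Start from the behavior of one thin layer. Your thick single coats may be poor guides, because recoating can leave the lower layer intact. Each layer then apparently forms domains before the boundary heals, and those domains slow mixing enough to preserve the early orientation.

1. Establish that the first coat survives. Begin with 1–3 wt% polymer in toluene, a blade speed of 15–35 mm/s and a gap near 50 µm. Measure after each pass, and adjust solvent, concentration and speed until the thicknesses roughly add. Substantial redissolution should weaken the effect.

2. Anneal and image a film as thin as one coat. This is the basis of your prediction. If it forms vertical cylinders, expect both layers to do so, then register and fuse. Repeat this for every polymer and test the stack, since a buried boundary differs from a substrate or free surface. Layering can turn PMMA cylinders vertical yet lay PS cylinders flat, while lamellae can remain vertical but crisscross.

3. When you combine different polymers, try both coating orders. Expect stacked native morphologies first and hybrids as the chains mix. Pre-anneal the bottom coat if you want a stronger template.

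4. Heat the stacks at 250 °C alongside single coats of equal thickness and overall composition. Quench samples below the glass transition at about 5, 60, 300 and 1200 seconds. Differences that disappear are transient, whereas persistent ones point to kinetic trapping.

5. Examine cross-sections, since surface images conceal buried domains. Infiltrate the PMMA with metal oxide and remove the polymer to see continuity. Even a seamless film may owe its orientation to layering.

The support for this approach is qualitative and covers one or two PS-b-PMMA layers totaling about 75–200 nm, with separate early ordering inferred. Run fresh tests for additional layers, other chemistries, spin coating or solvent annealing.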